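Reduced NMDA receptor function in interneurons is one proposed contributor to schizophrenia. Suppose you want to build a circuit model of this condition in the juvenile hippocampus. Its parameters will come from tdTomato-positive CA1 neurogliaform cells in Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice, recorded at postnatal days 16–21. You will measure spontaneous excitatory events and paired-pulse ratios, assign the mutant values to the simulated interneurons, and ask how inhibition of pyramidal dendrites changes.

The model needs a mixture of cells, because labeling in this cross does not guarantee receptor loss. At stratum lacunosum-moleculare inputs, about half of labeled cells keep NMDA/AMPA ratios above 1. A quarter fall between 0 and 1, and only a quarter lack synaptic NMDA current. Cells below 1 have more frequent spontaneous AMPA events than these escapers, so a pooled mean describes neither group.

Obtain a ratio for every cell. With inhibition blocked, record peak AMPA current at −70 mV, then peak NMDA current at +50 mV in 5 μM DNQX, using the same stimulus. Divide NMDA by AMPA and split the cells at 1. Confirm that low ratios come with small NMDA currents, since larger AMPA currents also lower the ratio.

Escapers may still have partial loss, so compare them with reporter-negative neurogliaform cells in mutant slices and with wild-type cells before giving them normal parameters. Plan on twice the usual recordings, fit each group separately, and simulate the labeled population with roughly half its cells below the cutoff.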